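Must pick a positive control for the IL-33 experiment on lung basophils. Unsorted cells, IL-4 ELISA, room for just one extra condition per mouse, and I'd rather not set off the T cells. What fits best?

Use anti-FcεRIα (MAR-1). It releases IL-4 from unsorted lung cells without priming, even in naive mice, and doesn't directly stimulate T cells. It also works independently of the IL-33 receptor, so a good response alongside a blank IL-33 well tells you the cells were alive and able to secrete.

- Start at 1 µg/mL, in an azide-free, low-endotoxin format. If you have spare cells beforehand, try 0.1, 0.3, 1 and 3 µg/mL, because excess antibody can reduce the response.
- Match the experimental wells for density and timing. About 0.5 to 1 million cells in 200 µL is a reasonable start. IL-4 is measurable by three hours, when background is lower, but an overnight collection usually works too.
- If your IL-33 wells contain IL-3, put the same amount in the medium and MAR-1 wells, since it both primes basophils and induces some IL-4 itself.

Mast cells also respond to MAR-1, and it binds some Fcγ receptors on myeloid cells, so it doesn't prove that all the IL-4 came from basophils, although they are usually the main source in this kind of assay.

Anti-mouse IgE (RME-1 or R35-72 at 1 µg/mL) is a more specific alternative. Its main weakness is its dependence on bound IgE, which can be low in young, clean, naive mice and is absent in Rag knockouts. Skip PMA and ionomycin, which would activate the T cells. I wouldn't give your one slot to anti-CD200R3 (Ba13) either, since it can fail to release IL-4 from lung digests and make healthy basophils look unresponsive.

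Responses to MAR-1 and Ba13 vary between labs, so try your chosen control against its isotype on one spare lung first. Basophils are also scarce enough that IL-4 can fall below the ELISA's range. If it does, reduce the culture volume or enrich for CD49b-positive cells.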